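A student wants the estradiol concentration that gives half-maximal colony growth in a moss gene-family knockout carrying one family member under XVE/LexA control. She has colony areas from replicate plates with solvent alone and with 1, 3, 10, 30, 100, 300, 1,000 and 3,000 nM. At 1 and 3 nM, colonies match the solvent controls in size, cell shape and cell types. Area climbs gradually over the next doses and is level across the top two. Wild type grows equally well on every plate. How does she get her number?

Estradiol activates XVE, XVE drives transcription, and the resulting protein supports growth. In a sensitive line, this chain can deliver the whole rescue below 1 nM, and a series starting there misses every intermediate state. Here, colonies are still null at 1 and 3 nM. The rise lies within the sampled range, so extra subnanomolar plates would only repeat the baseline, and an ordinary dose-response fit is appropriate.

1. Begin with binding. For a simple receptor at ligand concentration c, the occupied fraction is c/(K + c), where K is the dissociation constant. The response therefore saturates.

2. Allow for the steps between binding and growth, which can shift and steepen the curve. Replace K with an empirical midpoint, EC50, and introduce a slope h. This gives f(c) = c^h/(EC50^h + c^h).

3. Convert that fraction to area. Uninduced colonies have area B and fully induced colonies have area T, so A(c) = B + (T − B)f(c). When c equals EC50, f is one half and area lies midway between B and T.

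4. Confirm that both ends are anchored. The solvent, 1 nM and 3 nM plates fix B, while the matching 1 and 3 µM plates fix T.

5. Average the colonies within each plate, since they share their medium. Fit B, T, h and log EC50 to the plate means by nonlinear least squares, treating the solvent plates as f = 0.

6. Inspect the residuals. If scatter grows with area, use a weighted fit. Convert log EC50 and its confidence limits back to nanomolar units.

She can report that value and interval as the half-maximal dose for colony growth in this line under her conditions. It reflects the whole chain from hormone to growth, so it should not be read as the binding constant of XVE.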